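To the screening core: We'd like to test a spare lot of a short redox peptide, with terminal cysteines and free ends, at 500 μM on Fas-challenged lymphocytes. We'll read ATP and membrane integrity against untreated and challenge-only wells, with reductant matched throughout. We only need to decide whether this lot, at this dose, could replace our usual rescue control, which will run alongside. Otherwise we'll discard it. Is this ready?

Reductant carryover could muddy the comparison, but you have matched it in every well. More striking is that your material could share a name with a published protectant without sharing its chemistry. That misleads people when they transfer a result from one form to the other. Peptides with terminal cysteines can protect when acetylated and amidated yet severely damage cells with their ends free, so an uncapped lot can wrongly discredit a useful motif.

You, however, are judging only the lot in the tube. It may well be toxic, and I expect it to fail. But a toxic lot and an inactive lot both get discarded, so telling them apart couldn't change your decision. Run the plate as written, and record the verdict for this free-ended lot at 500 μM.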